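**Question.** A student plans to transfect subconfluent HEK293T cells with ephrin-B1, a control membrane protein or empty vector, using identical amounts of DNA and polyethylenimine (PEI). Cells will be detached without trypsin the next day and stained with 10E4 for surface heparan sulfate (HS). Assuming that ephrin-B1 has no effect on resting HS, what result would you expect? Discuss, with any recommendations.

**Model answer.** All samples undergo a manipulation that itself alters the measured quantity. They need not end up equal, because a factor that does nothing at rest can still change the response to a disturbance.

The disturbance here is PEI, which binds HS proteoglycans and promotes their entry into cells. Both controls should lose staining. Limited evidence indicates that ephrin-B1 preserves it, probably by slowing internalization. Its sample may thus be brightest, inviting the false conclusion that resting HS has risen.

Identical PEI doses do not guarantee identical losses. The student should repeat all three transfections with Lipofectamine, confirm similar surface ephrin-B1, and harvest untreated cells alongside. Provided that the lipid's empty-vector sample matches untreated cells, ephrin-B1's advantage should disappear with that reagent, while with PEI its signal should at most regain the untreated level. A true increase would instead appear with both reagents and exceed untreated cells.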